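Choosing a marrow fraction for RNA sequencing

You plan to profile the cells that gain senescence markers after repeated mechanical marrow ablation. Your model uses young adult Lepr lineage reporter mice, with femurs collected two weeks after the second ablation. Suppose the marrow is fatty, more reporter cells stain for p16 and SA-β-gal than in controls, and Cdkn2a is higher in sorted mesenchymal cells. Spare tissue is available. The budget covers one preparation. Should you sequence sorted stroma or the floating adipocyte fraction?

Most people would choose sorted stroma, because the reporter and the qPCR both seem to point there. That could discard the cells carrying most of the signal. Repeated injury converts some stromal cells into adipocytes that retain the reporter, and in this model both stains can lie mainly in adipocytes. Sorted cells probably include few adipocytes, so the qPCR leaves a stromal contribution possible, but a bulk measurement cannot identify the expressing cells. Locate the signal before spending the budget.

1. Cut 7 µm cryosections from injured and control femurs.
2. Pair each senescence marker with perilipin to identify adipocytes and LepR to identify stroma. Use the perilipin, LepR and p16 antibodies at 1:200. Apply SPiDER-βGal at 1:2000 in citrate–phosphate buffer for 1 hour at 37 °C.
3. Score the two cell types separately, dividing positive cells by all scored cells of that type. This is the step that decides your preparation. Use z-stacks as a first attempt at ambiguous nuclei, and keep osteoblasts out of the stromal count, since they also inherit the reporter.
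4. Recalculate the positive fraction of reporter cells without adipocytes, and see whether it still exceeds controls.
5. If you want independent confirmation, one option is a separate group of p16-creER reporter mice. Give 2 mg of tamoxifen intraperitoneally two days before harvest, then co-stain for identity.
6. If stromal function also matters, plate fewer than 10^5 nucleated marrow cells per cm² and count colonies after 21–28 days. Stroma can lose regenerative capacity while showing little staining.

Staining locates the markers without establishing functional senescence. Describe stroma as senescent only if the rise persists in perilipin-negative, LepR-positive cells and an arrest or DNA damage marker agrees.

If the increase disappears without adipocytes, sequence the adipocyte fraction. If it is confined to stroma, sequence stroma. If both contribute, report both and sequence the larger contributor.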